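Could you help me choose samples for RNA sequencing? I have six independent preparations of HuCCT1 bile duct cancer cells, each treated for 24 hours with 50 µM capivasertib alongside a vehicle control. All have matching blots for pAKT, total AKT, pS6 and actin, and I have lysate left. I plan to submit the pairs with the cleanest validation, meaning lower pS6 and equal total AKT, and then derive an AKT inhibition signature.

A signature built from that shortlist might describe your most weakly treated cells. Capivasertib at this dose and duration can lower total AKT, so insisting on equal bands can remove good responders.

Rescore the blots before submitting anything. Check loading with actin, divide each band by its lane's actin, and divide that value by the matching vehicle value. Keep evenly loaded pairs with reduced pS6, and confirm inhibition by probing the spare lysate for pPRAS40. A pair qualifies whether total AKT drops or holds steady.

Use about three independent pilot treatments, with replicate vehicles and viability checks, to choose a cutoff that passes treated samples and fails one vehicle compared with another. Lock it before seeing expression data. Let those pilots tell you which way pAKT moves, too. An increase is usual, although this drug class sometimes gives a decrease. Avoid ranking by pAKT/total AKT, which climbs whenever AKT protein is lost.

Finally, call the result a capivasertib response signature, because at 50 µM some genes may respond through other targets.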